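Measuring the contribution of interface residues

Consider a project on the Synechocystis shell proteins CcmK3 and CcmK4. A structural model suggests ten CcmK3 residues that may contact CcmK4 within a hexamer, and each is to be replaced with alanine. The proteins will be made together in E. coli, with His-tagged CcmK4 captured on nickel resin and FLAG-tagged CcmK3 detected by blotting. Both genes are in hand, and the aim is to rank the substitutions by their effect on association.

Most people would first tag both C-termini, since CcmK proteins generally tolerate this better. Here it underreports association. C-terminally tagged CcmK4 gives multiple bands, suggesting proteolysis, and its recovery falls when CcmK3 is present. Same-end tagging can also make the wild-type signal so faint that weakened mutants cannot be distinguished.

Build the parent with His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. Give each gene its own T7 promoter and terminator, grow at 37°C, and induce with 0.2 mM IPTG for three to four hours. In parallel, co-express His-tagged and FLAG-tagged CcmK4 as a positive control.

Before making mutants, confirm that the wild-type eluate contains mostly intact CcmK4 and gives a clear FLAG band, weaker than the control. Check bait recovery for every mutant too, because an aggregating partner can deplete the bait and leave an uninterpretable blank.

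This recommendation rests on qualitative blots, and the mechanism of the same-end penalty is unknown. For another pair, compare all four combinations of tag positions before choosing a parent.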